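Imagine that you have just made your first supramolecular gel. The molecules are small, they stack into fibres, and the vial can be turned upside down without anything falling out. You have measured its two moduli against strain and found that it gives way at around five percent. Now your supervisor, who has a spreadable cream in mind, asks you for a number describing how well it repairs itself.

A quick measurement could tell you that nearly everything comes back, when after spreading the answer might be nearer a tenth. You would shear at 100%, see G″ above G′, and assume you had demolished the network. But flowing gels can probably keep most of their fibres, ready to reconnect. Spreading is far harsher.

So keep going, to about 700%. Take a baseline at one hertz and a strain within the linear region. Shear for three minutes at 100%, monitor gently for thirty, and repeat, adding a hundred percentage points each time. Divide each recovered G′ by that very first baseline and multiply by a hundred.

Was it the amplitude or the repeated punishment? Find out with new samples at 100%, 700% and wherever you lost half. Give them three identical rounds, ten minutes breaking and fifty resting. If recovery is bad, look at the edge and try another gap.

Bring your supervisor both numbers, with strains and times, and stress the harsh one. We have little evidence that 700% suits every gel, so let your own curve guide you.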